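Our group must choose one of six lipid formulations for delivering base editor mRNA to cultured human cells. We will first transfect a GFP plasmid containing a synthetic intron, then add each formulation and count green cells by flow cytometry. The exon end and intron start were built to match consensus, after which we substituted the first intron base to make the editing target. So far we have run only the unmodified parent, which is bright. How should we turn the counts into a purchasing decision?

The target has just one donor substitution between consensus flanks, so it will probably glow before any editor arrives.

To see the cost, let b be the positive fraction for the unedited reporter, m the fraction for its edited product, and e the fraction of reporter-bearing cells productively edited. Approximately,

F = b + e(m − b).

Experience with natural genes suggests that b is near zero. Here, however, strong flanks probably preserve U1 pairing, and many plasmid copies make imperfect splicing sufficient. Thus b can approach m, and good and poor formulations give almost the same F. Subtracting background cannot recover that lost range. You must lower b with a second hit.

First, check the last exon base, donor dinucleotide, and intron positions three to six against consensus. Design off states with both donor bases changed, or one donor base and one flank. One edit should return each to a tolerated one-hit state, which need not be canonical. Avoid altering both flanks, which can silence even an intact donor. Use a double donor mutant as the dark control.

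Second, clone several candidates and their predicted products. Transfect them into your cells without editor, alongside the parent and with a transfection marker. Keep a pair with b at background and m high. This check matters because the rules come from one intron in two cell lines.

Third, verify that nickase or nuclease alone produces no signal. Sequence edited reporters, and clone and test bystander products, because exon edits can extinguish GFP.

Finally, with b near zero, the equation reduces to e ≈ F/m. Calculate that editing signal for each formulation under identical gates and rank them by it. Compare intensity as well before buying, since the best formulations may saturate percent positive.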